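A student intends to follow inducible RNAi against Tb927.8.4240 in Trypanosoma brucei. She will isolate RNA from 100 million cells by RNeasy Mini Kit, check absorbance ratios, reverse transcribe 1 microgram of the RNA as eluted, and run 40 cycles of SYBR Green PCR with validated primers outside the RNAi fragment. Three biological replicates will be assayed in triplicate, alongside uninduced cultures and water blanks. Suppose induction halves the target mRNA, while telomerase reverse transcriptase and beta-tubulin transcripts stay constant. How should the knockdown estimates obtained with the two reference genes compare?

Both references stay constant, so they should give the same knockdown estimate. Tubulin mRNA is far more abundant than telomerase reverse transcriptase (TERT) mRNA, but that difference in Ct cancels when induced and uninduced samples are compared.

Genomic DNA could disturb this. The RNA receives no DNase treatment, neither absorbance ratios nor water blanks reveal carryover, and these intronless genes amplify equally well from DNA. It would contribute proportionally more to the scarce TERT signal than to tubulin. However, to separate the estimates consistently, carryover would have to differ systematically between induced and uninduced preparations. With equal cell numbers processed identically, there is little reason to expect that. A similar DNA contribution leaves each reference constant, although variation between preparations could make TERT noisier.

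The two estimates should therefore agree within experimental error, near 50% if carryover is small. Any DNA contributing to the target signal would make both understate the knockdown equally, so confirming its absolute size takes a control without reverse transcriptase, even when the references agree.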